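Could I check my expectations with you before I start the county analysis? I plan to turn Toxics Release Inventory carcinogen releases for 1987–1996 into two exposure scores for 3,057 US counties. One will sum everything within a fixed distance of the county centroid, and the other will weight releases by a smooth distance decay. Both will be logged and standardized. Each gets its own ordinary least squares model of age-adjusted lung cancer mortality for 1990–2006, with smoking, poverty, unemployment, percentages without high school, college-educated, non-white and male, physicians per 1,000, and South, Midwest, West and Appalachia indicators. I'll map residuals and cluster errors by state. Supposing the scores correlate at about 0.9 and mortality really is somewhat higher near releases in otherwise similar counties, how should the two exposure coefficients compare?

Let's start with the scale. Both coefficients describe the mortality difference per standard deviation of logged exposure. If one score captured the relevant exposure perfectly, the other would recover about 90% of its slope before adjustment. An illustrative 2 deaths per 100,000 would become 1.8.

Now we ask whether the covariates use up the variation the scores share. Suppose region and demographics explain roughly 40% of each score, all from that shared part. The remaining correlation is (0.9 − 0.4)/(1 − 0.4), or about 0.83, giving us 2 against 1.7. For one slope to halve, the covariates would have to explain about 80%, which seems unlikely given how much industry varies within regions.

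We should also consider empty buffers. Their zeros need an offset before logging, and a tiny offset can make the score mostly a contrast between some releases and none. But if the 0.9 correlation describes the transformed scores, that disagreement is already counted in our arithmetic.

We should therefore expect two positive coefficients of similar size, probably within roughly 10–20% of each other, with similar standard errors and heavily overlapping intervals. The score that better matches the real distance pattern should be slightly larger, which would favour the decay score if the excess fades gradually at about the rate you chose. A gap that small would say little about which exposure model is physically right.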